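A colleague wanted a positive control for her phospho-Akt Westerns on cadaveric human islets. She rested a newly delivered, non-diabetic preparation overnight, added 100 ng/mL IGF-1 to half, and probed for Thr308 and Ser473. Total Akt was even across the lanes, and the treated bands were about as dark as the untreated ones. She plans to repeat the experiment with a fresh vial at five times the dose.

A larger dose may miss the problem. After isolation and shipping, even non-diabetic islets commonly develop a block beneath the receptor, driven partly by chronic mTOR/S6K1 feedback. She should keep her IGF-1 concentration and co-incubate for 90 minutes with MSDC-0160, trying 10, 20 and 50 µM to quiet mTOR. Success means that phospho/total Akt at both residues exceeds the vehicle and IGF-1 lanes. Since this behavior varies between labs, she should confirm it across her own donors, running each agent singly alongside the mixture.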